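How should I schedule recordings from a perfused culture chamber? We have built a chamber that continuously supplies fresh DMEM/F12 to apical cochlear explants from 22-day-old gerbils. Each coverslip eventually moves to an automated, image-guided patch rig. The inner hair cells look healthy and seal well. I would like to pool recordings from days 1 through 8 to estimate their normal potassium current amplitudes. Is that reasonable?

**Best answer:** People usually pool whatever seals well, but that mixes mature cells with regressing ones. Although recordable for at least eight days, these cells lose fast BK current by around day 5 in ordinary medium and regain immature I_K1, roughly 100 pA by day 8. Perfusion still supplies millimolar calcium, which closes most resting transducer channels. Buffer your reservoir to about 40 µM free calcium with roughly 2.2 mM HEDTA, confirming the concentration. This boosts resting transducer current and helps retain BK. Timings are based on sparse data, so analyse each day separately and take normal amplitudes from acute tissue.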